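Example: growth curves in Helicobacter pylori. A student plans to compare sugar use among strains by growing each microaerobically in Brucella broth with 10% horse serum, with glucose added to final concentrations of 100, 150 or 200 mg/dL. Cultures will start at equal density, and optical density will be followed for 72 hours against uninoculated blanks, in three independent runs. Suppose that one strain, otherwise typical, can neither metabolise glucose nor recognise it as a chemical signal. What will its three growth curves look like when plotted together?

I'll picture myself as one of these cells. After transfer I recover from a brief exposure to air, then settle into warm, low-oxygen broth. I live mainly on amino acids and organic acids, with lipids from the serum, so being unable to use glucose doesn't starve me. My food and my inoculation history are the same in all three flasks.

Could I still feel the sugar physically, as a pull on my water? Going from 100 to 200 mg/dL takes glucose from about 5.6 to 11.1 mM, adding roughly 6 mOsm/kg to a medium of roughly 300 to 400. That is a change of 2% or less, which I can adjust to within minutes. It would probably take many tens of milliosmoles, or more, to slow me visibly.

Late in the run I exhaust nutrients and may turn coccoid, which alters how I scatter light. But I neither consume the glucose nor make acid from it, so that should happen at the same time in each flask.

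I expect the three curves to lie on top of one another within experimental scatter, with the same lag, growth rate and plateau, and any late decline shared by all three.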